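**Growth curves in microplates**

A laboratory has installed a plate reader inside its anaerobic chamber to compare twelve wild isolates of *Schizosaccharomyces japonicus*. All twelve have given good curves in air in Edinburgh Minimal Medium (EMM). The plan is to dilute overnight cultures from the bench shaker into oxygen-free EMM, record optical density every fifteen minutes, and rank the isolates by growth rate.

Pilot EMM in this reader at your intended temperature, inoculating from precultures grown anaerobically in EMM. Cells taken straight from air divide on carried-over lipids, so their first rise proves little. Include aerobic EMM and anaerobic yeast extract with supplements (YES) as controls.

This species needs no added sterols and can approach aerobic rates in anaerobic EMM at 37 °C, but laboratories get different results in EMM for unknown reasons. If only anaerobic EMM fails, rank the isolates in a tested alternative: YES or buffered, supplemented yeast nitrogen base.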